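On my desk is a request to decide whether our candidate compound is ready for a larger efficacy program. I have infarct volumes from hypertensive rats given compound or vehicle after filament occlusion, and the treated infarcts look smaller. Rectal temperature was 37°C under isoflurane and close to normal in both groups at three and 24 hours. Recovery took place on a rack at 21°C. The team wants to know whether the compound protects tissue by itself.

I cannot answer yet, because the readings skip the period when these rats were probably coldest. Isoflurane clears quickly, but thermoregulation can lag behind waking. On that rack I should expect a trough near 34.5°C at around 45 minutes, in vehicle animals too, which could be largely over by the first check.

Could the stroke have kept them warm? I cannot assume so. This strain may average just 37–38°C after occlusion even with heated recovery. Fever can follow hypothalamic ischemia, which depends on the filament and occlusion time, so I would need evidence from our own preparation.

Cooling protects the brain. The compound might have deepened the dip, or it might work better in a cold animal even if both groups cooled equally. That second possibility is unproven, but our records cannot exclude it. I will recommend the following work before we commit.

1. We will pilot our recovery conditions in sham and stroke rats with implanted loggers sampling every five minutes. The expected dip is extrapolated from sparse evidence in rats without stroke, so it needs checking.
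2. We will measure air temperature beside the cages, since that is what the animals experience.
3. We will repeat the drug comparison with each cage half over a 37°C mat for about six hours, letting the rats choose their position.
4. We will compare each rat's minimum, time to minimum, and time below a preset 36°C threshold across treatments. I will inspect absolute values, because matching groups could both be hypothermic.
5. We will log through 24 hours and extend warming if needed, as an occasional rat drops below 35°C after the mat is removed.

If infarcts remain smaller under measured normothermia, I can support moving forward. Until then, I will report an apparent benefit with early postoperative temperature unknown.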